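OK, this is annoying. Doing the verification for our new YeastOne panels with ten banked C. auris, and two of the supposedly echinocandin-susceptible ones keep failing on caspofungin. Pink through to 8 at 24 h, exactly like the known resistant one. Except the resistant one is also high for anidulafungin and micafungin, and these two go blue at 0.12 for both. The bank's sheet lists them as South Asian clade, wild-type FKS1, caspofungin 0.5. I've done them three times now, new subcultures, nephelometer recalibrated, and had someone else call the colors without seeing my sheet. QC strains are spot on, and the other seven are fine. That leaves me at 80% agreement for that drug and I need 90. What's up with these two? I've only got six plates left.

This is almost certainly a false color endpoint. The dye reports metabolism, and some wild-type C. auris, particularly South Asian clade, turn the whole caspofungin row pink despite inhibited growth, probably through the paradoxical (Eagle) effect. Anidulafungin and micafungin at 0.12 support susceptibility, and your repeats and QC have dealt with technique.

I wouldn't spend plates on a fourth identical run. Instead:

1. Rerun these two, the resistant isolate and QC. At 24 hours, inspect all-pink caspofungin rows with a magnifying mirror and take the lowest concentration with about 50% less growth than the control, ignoring color. Expect these two near 0.5 and the resistant one to stay high. Have two blinded readers record both endpoints. Keep reading the other drugs by color, since growth reading can hide resistance.
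2. Ask Thermo Fisher for written guidance on caspofungin with C. auris, and ask the bank how it read its MICs.
3. Record both color results as reproducible major errors against the tentative CDC breakpoint of 2 µg/mL or above. Agreement by color stays at 80%. Growth reading is subjective and off-label, so it needs its own validation against reference microdilution, with more sequenced mutants and wild types.
4. Ask your director to accept the drugs that passed and suppress caspofungin for C. auris until then. Report micafungin and anidulafungin, which are more reliable indicators of FKS1 resistance, and send out isolates above 0.25 for either or from patients failing treatment. That is a provisional screening value, but their CDC breakpoint of 4 misses mutants.

If the director wants independent confirmation, send the two for reference microdilution and FKS1 hotspot sequencing, which costs you no plates. An unexpected mutation would suggest a stock mix-up or change, but that is unlikely with the other two drugs so low.

Adding isolates won't rescue the number either, because six more perfect results only bring you to 14 of 16, or 87.5%. Save any spare plates for outstanding precision testing, or for other Candida species if you want to report caspofungin for them, allowing for QC.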